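When unlike things are tested under one set of conditions, the advantage goes to whichever those conditions suit best.

Mouse pituitary cells, for instance, can grow into miniature tissues called organoids. In the rich medium developed for adults, newborn cells look unremarkable. In a leaner one they far outperform adult cells, possibly because they make several of the supplements themselves. A recipe tuned on one group conceals what the other can do.

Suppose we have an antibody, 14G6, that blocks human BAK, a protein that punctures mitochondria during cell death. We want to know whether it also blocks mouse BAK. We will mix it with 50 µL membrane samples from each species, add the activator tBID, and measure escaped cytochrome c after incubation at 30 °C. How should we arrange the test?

Here too, two candidates will share a procedure, and the easy choice is to borrow it from the familiar one. A newcomer with different needs will then be underrated. Human BAK corresponds to the adult cells, mouse BAK to the newborn cells, and the customary antibody pre-incubation on ice to the adult medium. We could wrongly declare the antibody human-specific.

The analogy cannot tell us what to change. That takes a particular fact: 14G6 binds mouse BAK slowly, possibly because a loop must move aside, and binds it poorly on ice. Unlike a medium, the remedy must also be in place before the test starts, since activation can destroy the binding site and released cytochrome c cannot be recalled.

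So pre-incubate each species' samples with 5 µg of antibody for 30 minutes, both on ice and at 30 °C, before adding tBID. Include warmed samples without tBID, with and without antibody, to reveal any release caused by heat. Judge mouse reactivity from the warm pre-incubation, and report that temperature.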